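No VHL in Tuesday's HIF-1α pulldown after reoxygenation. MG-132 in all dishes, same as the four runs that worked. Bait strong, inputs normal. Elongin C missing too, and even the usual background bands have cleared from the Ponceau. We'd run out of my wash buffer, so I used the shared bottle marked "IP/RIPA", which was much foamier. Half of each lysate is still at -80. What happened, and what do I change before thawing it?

The shared wash buffer almost certainly stripped the complex. RIPA usually contains deoxycholate and SDS, which can remove partners while the antibody holds on to the bait. That fits VHL and Elongin C disappearing together, the cleaner Ponceau and the extra foam. Poor hydroxylation after reoxygenation could also cost you both partners, but wouldn't clear the background bands.

Before thawing, make fresh wash buffer to the exact recipe from your four good runs. If it isn't to hand, a typical one is 50 mM Tris pH 7.5, 150 mM NaCl and 0.1% NP-40, with no SDS or deoxycholate. Chill it and add your usual inhibitors. Asking whoever made the shared bottle what is in it is the quickest confirmation.

The frozen halves never met that wash, so they should be fine. Thaw them on ice, top up the protease inhibitors and MG-132, and spin for 10 minutes at full speed in the cold. Save a new input, then do the pulldown as before, keeping the unbound fraction and first wash.

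I'd expect VHL, Elongin C and the background to return together. If only the background returns, blot the saved fractions to see whether VHL never bound or washed off, and repeat with fresh lysate, since freezing can weaken complexes.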